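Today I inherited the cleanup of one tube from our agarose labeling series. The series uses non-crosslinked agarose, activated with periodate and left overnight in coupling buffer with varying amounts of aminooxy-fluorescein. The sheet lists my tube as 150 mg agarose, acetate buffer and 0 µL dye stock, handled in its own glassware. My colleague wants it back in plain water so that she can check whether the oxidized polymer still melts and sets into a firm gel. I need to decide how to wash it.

My first question is what actually has to come out. When agarose has been reacted with a dye, much of that dye can remain unbound in the gel after days or weeks in water, and it then passes for attached label. For such a tube I would dissolve the polymer in DMSO, precipitate and soak it in acetone, and look for recovery after photobleaching in a recast gel.

My tube received no dye stock and shared no glassware, so it has no unreacted dye to retain. What remains is acetate and any salts left from the oxidation, and these small ions diffuse readily out of agarose. Ordinary washing is right for them.

I'll filter off the buffer, cut any large lumps into thin pieces and stir them gently in plenty of water, changing it several times and allowing a few hours per change. Then I'll drain the gel and hand it over for melting and casting. I'll also record its wet mass, since she needs the agarose concentration to judge its firmness fairly.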